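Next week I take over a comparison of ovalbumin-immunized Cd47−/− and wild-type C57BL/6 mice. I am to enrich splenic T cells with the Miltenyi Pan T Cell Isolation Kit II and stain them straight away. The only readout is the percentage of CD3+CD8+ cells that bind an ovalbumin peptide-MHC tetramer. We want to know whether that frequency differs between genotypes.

A hasty result expressed per total isolated cell would count immature NK cells as T cells, since they slip through this kit and are more numerous in knockouts. That matters when wells are seeded by total count or proliferation is read in bulk.

My percentage, though, is taken within fresh CD8+ T cells. Contaminants that are CD3−CD4−CD8− enter neither its numerator nor its denominator, and there is no culture period. I will gate live CD3+CD8+ singlets as usual and compare the tetramer-positive frequencies directly.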